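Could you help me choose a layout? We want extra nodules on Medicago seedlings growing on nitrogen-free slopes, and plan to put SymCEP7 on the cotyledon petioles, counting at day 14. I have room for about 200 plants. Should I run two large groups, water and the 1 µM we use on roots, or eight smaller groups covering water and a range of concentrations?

Your first layout carries a concentration from one delivery route to another. A working dose includes an allowance for whatever never reaches the target, so a more direct route can turn it into an excess.

Root-applied peptide mostly stays outside the endodermis, while its receptor, CRA2, acts in the shoot vasculature. Bypassing that barrier probably explains why petioles need so much less. Your two large groups would give a precise result suggesting that the peptide is an inhibitor.

Take the eight groups. On petioles, SymCEP7 promotes nodulation from 10 pM to 10 nM, does nothing detectable at 100 nM and, for unknown reasons, reduces and delays it at 1 µM. Run tenfold steps from 1 pM to 1 µM, with 24 plants each, and compare each with water. Roots need about 48 hours of pretreatment, but shoot dosing can start at inoculation. Limited evidence says that a day later is too late.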